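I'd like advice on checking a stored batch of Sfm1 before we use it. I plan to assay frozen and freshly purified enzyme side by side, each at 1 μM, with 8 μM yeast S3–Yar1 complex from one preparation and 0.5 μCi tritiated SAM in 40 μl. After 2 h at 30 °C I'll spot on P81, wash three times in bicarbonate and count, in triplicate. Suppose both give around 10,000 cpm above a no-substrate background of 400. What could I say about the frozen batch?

The P81 method was developed for basic peptides and proteins, and it relies on the product sticking to negatively charged paper while free label washes away. S3 is a basic ribosomal protein, so it fits that requirement. Acidic Yar1 might reduce capture somewhat, but both enzymes receive the same complex, and a signal 25 times background shows that plenty is retained.

The paper cannot tell you which protein carries the label, so Yar1 methylation could contribute. To mislead you about storage, though, Yar1 would have to take a large share of the label, and freezing would have to spare that activity while damaging activity towards S3. That is implausible for one active site whose established substrate is S3.

The more relevant concern is that a two-hour endpoint could hide a weaker enzyme if both reactions ran to completion. Your 0.5 μCi is about 1.1 million dpm. At a rough counting efficiency of 10–30% for tritium on paper, 10,000 cpm represents only about 3–9% of the label. Assuming a typical specific activity and no unlabelled SAM, that is under 1 pmol of methyl groups against 320 pmol of S3. Neither substrate is near exhaustion, and the SAH formed is far below the enzyme concentration. An early plateau would require something extra, such as very poor capture or almost all of the S3 being unusable. Enzyme does exceed SAM, so very tight SAM binding could blunt the response to lost enzyme, but a micromolar affinity would leave it reasonably sensitive.

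You could say that the frozen batch is active and performs comparably to fresh enzyme under these conditions, with no sign of a substantial loss in storage. It is reasonable to use it. If you want to quote a percentage of activity retained, add an earlier time point and a few enzyme dilutions to confirm that the counts scale proportionally.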